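The S94A mutant of the gene regulator YAP is meant to reveal which responses require its partner TEAD. However, it also associates poorly with a second partner, SRF. In mammary cells, responses that depend on SRF therefore disappear and can be wrongly assigned to TEAD.

Cells with scarce, shortened DNMT1, the enzyme that maintains DNA methylation, are meant to reveal drugs that remove this silencing mark. The altered enzyme probably also fails to gather other repressors, so some compounds activate a reporter with its methylation intact and are misclassified.

Both tools are read as reporting on one function, although the alteration reaches further.

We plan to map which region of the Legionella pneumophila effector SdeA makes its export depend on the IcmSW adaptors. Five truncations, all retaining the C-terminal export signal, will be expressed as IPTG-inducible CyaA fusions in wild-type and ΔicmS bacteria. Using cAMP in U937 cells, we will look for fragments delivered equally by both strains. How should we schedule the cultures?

The ΔicmS strain is our classifying tool, and it too carries an additional defect. On entering stationary phase it degrades DotL, the coupling protein needed by dependent and independent effectors alike. Just as an SRF response appears to need TEAD, a fragment freed of its adaptor requirement would still appear to need IcmS. With conventional post-exponential cultures, however carefully matched, the boundary we seek could be missed.

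The YAP defect is built into the protein, whereas this one develops late, after Dot/Icm has become functional. We can therefore keep the mutant and harvest sooner. Establish when DotL declines using hourly immunoblots. Induce each fusion in early exponential phase for about 2.5 hours, and collect in late exponential phase, starting induction sooner if it would overrun the window. Include full-length SdeA and the independent effector RalF, and score the fragments only when the mutant exports SdeA poorly and RalF normally.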